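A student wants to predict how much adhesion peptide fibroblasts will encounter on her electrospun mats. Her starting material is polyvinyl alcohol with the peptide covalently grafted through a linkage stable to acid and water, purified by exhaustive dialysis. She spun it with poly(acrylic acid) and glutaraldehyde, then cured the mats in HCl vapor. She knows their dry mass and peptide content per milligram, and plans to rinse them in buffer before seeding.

Write total peptide as bound plus free. Rinsing insoluble fibers removes some fraction f of the free pool, so remaining peptide = bound + (1 − f) × free.

When peptide is merely blended in, it starts out free, and retaining it calls for a first soak in 1 M NaOH. Here, grafting tied it to the polymer and dialysis removed the remainder. The free term is essentially zero, so rinsing leaves the total unchanged.

She should rinse until the pH is stable, as planned, and estimate total peptide as mass times content per milligram.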